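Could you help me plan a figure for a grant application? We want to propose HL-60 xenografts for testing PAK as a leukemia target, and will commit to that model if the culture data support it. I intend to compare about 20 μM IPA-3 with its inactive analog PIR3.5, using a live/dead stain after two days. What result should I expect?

First, run DMSO beside both compounds from one culture, because your negative control may be the deadlier treatment. At 20 μM for 48 hours, expect PIR3.5 to kill about 90% of HL-60 cells and IPA-3 about 30%, though your lot or stock may differ. The analog is mild in most other leukemia lines, and the exception is unexplained.

If it kills substantially, don't subtract that death or abandon the model as showing off-target killing. The compounds need not share side effects. Check a second lot, then let an unrelated PAK inhibitor and genetic depletion decide the xenograft proposal.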